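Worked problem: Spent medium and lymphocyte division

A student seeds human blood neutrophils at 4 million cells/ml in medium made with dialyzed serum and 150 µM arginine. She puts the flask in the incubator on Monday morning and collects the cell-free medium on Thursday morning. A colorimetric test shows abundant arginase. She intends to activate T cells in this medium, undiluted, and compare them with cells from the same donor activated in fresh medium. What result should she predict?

First count the hours of conditioning. Arginase activity misleads when medium is collected within about a day, because neutrophils release a T cell stimulant in minutes, while arginine depletion needs two to three days to outweigh it. Monday to Thursday is 72 hours, ample time for a culture this dense to deplete its arginine. The ordinary prediction therefore holds, and she should expect little or no proliferation. She can run the comparison as planned, confirming the cause in the usual way by adding back 500 to 1,000 µM arginine.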